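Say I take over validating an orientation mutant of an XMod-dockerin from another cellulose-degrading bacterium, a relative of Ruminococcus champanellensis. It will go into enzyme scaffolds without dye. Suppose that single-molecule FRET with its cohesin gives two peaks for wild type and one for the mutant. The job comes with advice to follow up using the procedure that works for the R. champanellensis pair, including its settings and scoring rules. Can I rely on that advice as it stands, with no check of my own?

I can rely on its logic, which is to measure the mutant labeled and unlabeled by a single dye-independent readout. The scoring rules need checking on my complex.

In R. champanellensis, DBCO-Alexa Fluor 647 at the dockerin's C terminus pushes the R191A/L195E mutant away from mode A. FRET then shows no mode A, although that mode accounts for about two in three complexes in dye-free pulling. Labeled wild type keeps two peaks, so the usual control looks fine. Whether my protein suffers a similar bias is an open question, which is reason enough to withhold the word knockout.

First, I'll give each partner a ddFLN4 marker domain and a site-specific tether for atomic force microscopy. I'll work in scaffold assembly buffer, with the contact time as near our binding time as is practical, because a brief touch may sample a different mixture from a long incubation.

Second, I'll pull unlabeled wild type at 400 nm/s, accepting only curves in which both markers unfold. In the original complex, mode A includes high-force ruptures and low-force ruptures that come after XMod unfolds. I'll start from that rule and check that my complex gives distinct classes that can be tied to orientation, using a mutant of the opposite interface to help assign them. If it doesn't, I need another readout that works without dye.

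Third, and most important, I'll run my mutant with and without its FRET labels under identical conditions. For each sample, I'll divide the events from the targeted orientation by all accepted events. The unlabeled fraction tells me whether that orientation survives, and the difference between the samples tells me what labeling does.

I'll start with the wild-type check, and release the mutant as a knockout only if its unlabeled form lacks the orientation that this check detects.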